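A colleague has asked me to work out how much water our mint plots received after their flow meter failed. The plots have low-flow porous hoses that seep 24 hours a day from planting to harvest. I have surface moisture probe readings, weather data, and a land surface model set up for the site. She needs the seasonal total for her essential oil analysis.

The hoses never stop, which settles my choice of schedule. With morning pulses I would worry, since they can leave modeled soil wetter overall than equal steady input. Because 0.01 cm³/cm³ can mean 20% or more in irrigation, a steady fit could then overshoot by half while correlating beautifully.

Here the input really is steady, so I'll fit constant rates to the readings and sum them without adjustment. Reports on these sensitivities disagree, and hoses may behave differently, so I'll check that I can recover a known simulated total.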